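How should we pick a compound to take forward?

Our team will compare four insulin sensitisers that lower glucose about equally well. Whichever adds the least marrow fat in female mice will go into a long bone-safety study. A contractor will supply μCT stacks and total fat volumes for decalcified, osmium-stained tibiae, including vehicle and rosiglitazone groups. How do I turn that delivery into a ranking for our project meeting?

Sorting the means could reward the compound with the most damaged specimens. When a tibia's proximal cortex is ruptured, its proximal and total fat read low, sometimes enough to conceal a strong drug effect. Distal fat shows no detectable loss, so an assurance that the lower shafts stained well does not help.

Get a blinded reader to go through the proximal slices, with the faint cortex made visible, and label each wall intact or broken. Vascular canals and scant staining are not breaks. Tabulate the labels by compound, processing batch and sample history. Ask for separate volumes above and below the tibia-fibula junction, then compare broken with intact bones within each arm. The shortfall is established in females with drug-expanded fat, so check what happens in your vehicle and other low-fat arms.

Bring rankings with and without the broken bones to the meeting, with sample sizes and confidence intervals. An arm with no intact bones is probably underestimated, and its apparent lack of fat gain is inconclusive. Advance a compound only if its advantage holds in intact tibiae.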